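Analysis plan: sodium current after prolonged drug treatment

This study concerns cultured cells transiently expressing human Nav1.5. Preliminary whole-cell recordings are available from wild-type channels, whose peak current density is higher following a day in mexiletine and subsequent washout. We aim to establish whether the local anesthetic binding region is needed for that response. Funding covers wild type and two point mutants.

The conventional test uses F1760A alone, which risks falsely excluding the region. That substitution weakens acute block yet leaves mexiletine's chronic enhancement in place. Y1767A removes the enhancement and will therefore be our primary mutant, with F1760A secondary.

Each transfection will supply matched dishes given 100 µM mexiletine or vehicle for 24 hours. Following washout, currents will be measured in approximately 15 mM external sodium from −140 mV, with full availability verified per construct.

The effect measure will be R = mean treated peak density / mean vehicle peak density. We predict R above one for wild type and F1760A, and close to one for Y1767A. The primary test will be the construct-by-treatment interaction for Y1767A against wild type, nesting cells within transfections. Preliminary variance will determine sample size. Mutants will be interpreted only if concurrent wild type responds.

Because these predictions rest on limited data, and altered folding or gating could also remove the response, we will report baseline density and gating. Claims about binding will remain provisional, and trafficking will be assessed separately.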